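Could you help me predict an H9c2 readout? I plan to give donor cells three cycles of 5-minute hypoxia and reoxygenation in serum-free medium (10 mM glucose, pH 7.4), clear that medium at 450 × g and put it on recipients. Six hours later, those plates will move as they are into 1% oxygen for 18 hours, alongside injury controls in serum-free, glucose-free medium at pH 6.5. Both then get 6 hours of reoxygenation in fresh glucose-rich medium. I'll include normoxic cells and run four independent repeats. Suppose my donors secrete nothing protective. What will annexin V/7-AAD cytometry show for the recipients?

With nothing protective secreted, you might expect recipients to die as often as the injury controls. That requires both groups to receive the same insult, though, and your recipients enter hypoxia still in the transferred medium.

Three brief donor cycles will barely deplete its 10 mM glucose or change its pH, and ample glucose should remain six hours later at ordinary culture densities. H9c2 cells tolerate 1% oxygen fairly well when they can make ATP by glycolysis. Your controls instead face 18 hours of hypoxia with no glucose at pH 6.5, a much harsher treatment that shared reoxygenation cannot undo.

To test secreted factors, switch every injury group into the same glucose-free, pH 6.5 medium just before hypoxia, and include recipients pretreated with unconditioned medium and medium from normoxic donors.

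As planned, expect recipients to look protected, with more double-negative viable cells and fewer annexin V-positive and 7-AAD-positive cells, probably nearer the normoxic values. The medium alone can produce that difference in all four repeats.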